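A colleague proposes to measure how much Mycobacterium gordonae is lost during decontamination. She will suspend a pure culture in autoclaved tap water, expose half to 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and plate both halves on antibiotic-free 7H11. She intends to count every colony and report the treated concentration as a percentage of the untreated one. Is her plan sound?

A colony count measures mycobacteria only insofar as the colonies are mycobacteria. For first draws from one chloraminated system's highest-count taps, cultured this way, MALDI-TOF mass spectrometry confirms less than a tenth of isolates as nontuberculous mycobacteria. Such environmental plates need staining, identification and scaling by the confirmed fraction. Her water, however, is sterile and receives one known species, so the colonies' identity is already settled. She should count them all, correct for dilution and plated volume, and calculate percentage recovery as proposed.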